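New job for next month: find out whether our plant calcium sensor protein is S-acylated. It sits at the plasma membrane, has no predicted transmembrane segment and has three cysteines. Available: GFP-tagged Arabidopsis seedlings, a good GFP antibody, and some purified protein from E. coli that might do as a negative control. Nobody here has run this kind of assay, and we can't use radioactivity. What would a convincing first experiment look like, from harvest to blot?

I'd use acyl resin-assisted capture and blot for GFP, looking for recovery that depends on hydroxylamine.

Grind 1 g of seedlings in liquid nitrogen. Extract in 100 mM HEPES pH 7.2, 5 mM EDTA, 2.5% SDS, protease inhibitors and fresh 25 mM N-ethylmaleimide, without DTT. Clarify, then incubate 2 mg of protein for two hours at 40 °C to block free cysteines. Precipitate with chloroform and methanol three times, since leftover blocker prevents capture. Don't overdry the pellets.

Redissolve in buffer with 1% SDS and no blocker, then split. Give half fresh 0.5 M hydroxylamine, adjusted to pH 7.2, and half NaCl. Save inputs from both, and mix with thiol-reactive resin for two hours at room temperature. Wash five times, elute in sample buffer containing 50 mM DTT, and blot inputs beside eluates.

You want equal inputs and strong enrichment with hydroxylamine in three independent harvests. Signal in both eluates suggests incomplete blocking or sticking. Include free GFP seedlings and a known S-acylated protein, such as FLS2. Your bacterial protein checks blocking, but the stronger negative is a triple cysteine mutant, quickly expressed in Nicotiana benthamiana alongside wild type.

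Acyl-biotin exchange works if resin is hard to get, while a PEG shift assay is the better follow-up for counting modified sites.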